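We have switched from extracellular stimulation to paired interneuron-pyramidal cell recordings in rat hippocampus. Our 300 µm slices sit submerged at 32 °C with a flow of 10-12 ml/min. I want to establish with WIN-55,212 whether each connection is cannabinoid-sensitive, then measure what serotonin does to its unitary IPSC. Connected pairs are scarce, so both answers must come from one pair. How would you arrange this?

The usual approach drives WIN suppression to steady state, but that washes out poorly, and an antagonist chase leaves CB1 occupied during serotonin. Identifying a connection requires only a clear partial decrease.

At your current flow and temperature, limit 1 µM WIN to 2 minutes. Average the responses, failures included, against equal baseline periods. Follow with roughly 5 minutes of normal ACSF, and introduce serotonin only after amplitude has stably recovered. Because support is sparse, verify washout in your first pairs. If longer washing also fails, give WIN last.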